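In Drosophila wing disc clones lacking the scaffold Cos2, overexpressed membrane-tethered Fused (Fu) kinase can stimulate wild-type Ci yet leave variants missing Fu sites unchanged or less active. Even a hyperactive deletion that responds strongly with Cos2 present can lose activity. Removing Cos2 to sensitize the assay can therefore make a responsive variant look unresponsive.

Stimulation without Cos2 depends on the S218 and S1230 clusters taken together, and on S286/T294 when those clusters carry acidic mimics. That losing any single cluster blocks it isn't established, and intact sites do not guarantee it. Cos2 may help Fu activate Ci that has only some sites. The cause of the decrease is unknown: it could reflect active Fu trapping Ci in condensates, excess Fu protein binding Ci, or comparing smo mutant clones with baseline clones that retain smo.

A workable setup uses one knock-in allele as the only Ci source, with ptc-lacZ normalized to control anterior-posterior borders from the same experiment.

1. Map each alteration against S218, S286/T294, S1230 and S1382. A deletion can both relieve inhibition and remove activating sites, so confirm attributions with point mutants.
2. Test each variant and wild-type Ci in smo clones expressing activated Fu (UAS-GAP-Fu), smo cos2 clones expressing it, and cos2 clones without it. These extra crosses expose decreases and catch responses missed without Cos2. Stain full-length Ci to distinguish lower activity from lower abundance.
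3. Compare the border in normal discs and fu^(mH63) discs, which lack Fu kinase activity. A variant that barely responds in clones can reach about three-quarters of normal border activity through Fu. The border can hide partial defects, so keep the clone assays.

If your conclusion hangs on a decrease, compare smo cos2 clones with and without activated Fu, confirming that wild-type Ci rises. If the variant still falls, try kinase-dead Fu. A similar fall implicates excess Fu protein, and no fall implicates its kinase activity.

Removing a scaffold can change both the baseline and the signalling route, so each variant needs its own baseline in a sensitized background. The decrease shouldn't be assumed with other forms or doses of Fu, or in other species. In similar systems, include matched no-kinase and wild-type controls by default, and keep one assay with the scaffold present. Allow for a decrease without predicting one.

Removing Cos2 does strengthen the signal from wild-type Ci with activated Fu, and plain cos2 clones remain a good test of Fu-independent activity. At the normal border, Fu activates even variants missing several sites.

If activated Fu raises both wild type and your variant above their own cos2 baselines, use the sensitized assay. If only wild type rises, judge the variant with Cos2 present and at the border.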